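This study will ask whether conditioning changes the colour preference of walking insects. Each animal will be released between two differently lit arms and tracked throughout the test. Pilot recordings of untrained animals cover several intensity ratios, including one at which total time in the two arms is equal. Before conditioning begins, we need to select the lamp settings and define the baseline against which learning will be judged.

We will calibrate on our test readout, first entry, using the final trial length. Equal time roughly means equal products of entry fraction and mean stay, so it tends to leave the light with longer stays dimmed until fewer animals choose it. We will therefore fit first-entry fraction against log intensity ratio, select the ratio giving 0.5, and confirm it in fresh animals against a preset margin. Occupancy will be plotted separately each second to expose opposing biases. If entry and time disagree, controls with identical light exposure will supply the baseline.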